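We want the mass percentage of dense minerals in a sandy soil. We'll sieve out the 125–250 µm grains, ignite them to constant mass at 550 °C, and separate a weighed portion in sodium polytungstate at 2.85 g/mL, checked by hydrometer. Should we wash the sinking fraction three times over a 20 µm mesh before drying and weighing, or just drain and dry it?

The common concern is drift in the liquid's density, which your hydrometer check handles.

Washing before a measurement does raise another question, because discarding part of a specimen can bias what's left. A retina trimmed of its edge, for instance, gives a low cell count. In soil carbon work, three washes of a sodium-treated heavy fraction mobilise organic matter amounting to about a tenth of total carbon.

That loss requires organic matter or fine particles that can leave with the water. Ignition will have burned off the former, and your sand grains are far too large to pass the mesh. What the water will remove is polytungstate, which would otherwise dry on the grains and be weighed as mineral. Take your first option: wash three times with deionised water, dry to constant mass, and weigh.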